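What I measure is only what my preparation lets through, and it may have favourites. I've been reading about biofilms stained with crystal violet. Ethanol is supposed to release the dye for measurement, but treated films can keep more of it, so stronger staining goes unnoticed.

Lipid chemists face something similar when they defat extracts with hexane. Ceramides partly leave with the waste while phospholipids remain, and the profile changes before reaching the spectrometer. Both losses are selective, and precise readings reveal neither.

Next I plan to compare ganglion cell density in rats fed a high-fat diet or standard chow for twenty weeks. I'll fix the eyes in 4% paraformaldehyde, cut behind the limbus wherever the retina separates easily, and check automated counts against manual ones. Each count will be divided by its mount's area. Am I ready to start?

My cut lets the tissue determine how much gets left out. If the omitted portion is unlike the rest, even perfect counting describes a skewed sample. The abandoned rim is my retained dye or waste hexane. It has relatively few ganglion cells, so smaller mounts will show higher densities and lower totals. I don't know whether diet affects separation, but if it does, I could miss or invent cell loss.

Since I can't reliably recover that rim, I must compare the same anatomical region throughout. Before starting, I'll add a superior orientation mark. I'll then close relief cuts in software, align every mount at the optic disc and calculate density only where all overlap, reporting missing area for each diet too.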